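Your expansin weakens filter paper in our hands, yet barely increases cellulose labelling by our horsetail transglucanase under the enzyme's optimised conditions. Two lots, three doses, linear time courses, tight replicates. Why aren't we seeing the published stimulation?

My best bet is the pH you optimised for. Expansin's stimulation of horsetail HTG can all but vanish at the enzyme's optimum, around pH 5.5, yet be strong in more acidic conditions and moderate nearer neutrality. The reason is uncertain, and your preparations may differ. Paper weakening shows that the expansin is active, but doesn't tell you at which pH it will help.

Run pH 4.5, 5.5, 6.0 and 6.8, each with and without expansin, in triplicate with BSA and inactivated-enzyme blanks. Check the pH of the complete mixtures, since storage buffers shift it, and keep incorporation linear. Compare absolute incorporation as well as ratios, because a low baseline inflates ratios.

If that doesn't reveal stimulation, I'd consider three other explanations.

- Your buffer may inhibit the expansin, since salt affects its binding. Repeat the weakening test in the full labelling mixture. If it fails there, move towards the weakening buffer, or pretreat the paper in it for an hour before labelling.
- Your cellulose may already be accessible. Alkali-treated paper is a much better donor than untreated paper, although both can respond. Try both, and use the same paper for weakening and labelling.
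- Your buffer may already contain BSA or another blocker. Dilute transglucanase is easily lost on cellulose and plastic, so an added protein can stimulate it simply by keeping it available. A carrier masks that benefit, but true expansin stimulation should survive it. Compare enzyme alone, with expansin, with BSA at about 1 mg/mL, and with both. Assaying the supernatants with soluble xyloglucan will show whether they keep more active enzyme in solution.

Should nothing respond, repeat the published protocol exactly, ideally with exchanged enzyme and paper. If you just want maximum labelling, keep your conditions and leave the expansin out, unless another pH with expansin gives higher absolute incorporation.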